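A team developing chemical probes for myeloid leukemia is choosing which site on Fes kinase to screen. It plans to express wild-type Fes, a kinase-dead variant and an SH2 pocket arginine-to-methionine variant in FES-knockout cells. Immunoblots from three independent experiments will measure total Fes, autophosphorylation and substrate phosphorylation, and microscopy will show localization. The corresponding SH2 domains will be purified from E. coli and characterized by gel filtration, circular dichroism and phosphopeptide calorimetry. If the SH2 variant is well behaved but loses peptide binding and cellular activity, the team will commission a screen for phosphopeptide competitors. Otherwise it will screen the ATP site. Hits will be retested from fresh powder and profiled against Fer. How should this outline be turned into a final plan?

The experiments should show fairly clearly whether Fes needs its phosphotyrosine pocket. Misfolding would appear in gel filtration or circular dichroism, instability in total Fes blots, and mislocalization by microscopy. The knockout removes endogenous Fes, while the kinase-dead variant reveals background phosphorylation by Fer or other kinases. Needing an intact pocket is not quite the same as needing a bound ligand, however. What else could this substitution change while passing all those checks? The SH2 domain lies next to the kinase domain, and such neighbors often regulate catalysis by direct contact. A small rearrangement spreading from the pocket could weaken an activating contact while leaving size and secondary structure normal. The outline cannot show whether that happens, so it risks crediting lost binding for an effect that a competitor would never produce.

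Before choosing a site, the team should therefore also label both SH2 domains with nitrogen-15 and compare their assigned HSQC spectra without peptide, in matched buffer. If the residues facing the kinase in an active-state model are undisturbed, lost binding and activity would justify the competitor screen. If they shift, damage is unproven but the variant cannot decide the matter. The team should then screen the ATP site unless purified wild-type Fes itself shows ligand-dependent activity.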